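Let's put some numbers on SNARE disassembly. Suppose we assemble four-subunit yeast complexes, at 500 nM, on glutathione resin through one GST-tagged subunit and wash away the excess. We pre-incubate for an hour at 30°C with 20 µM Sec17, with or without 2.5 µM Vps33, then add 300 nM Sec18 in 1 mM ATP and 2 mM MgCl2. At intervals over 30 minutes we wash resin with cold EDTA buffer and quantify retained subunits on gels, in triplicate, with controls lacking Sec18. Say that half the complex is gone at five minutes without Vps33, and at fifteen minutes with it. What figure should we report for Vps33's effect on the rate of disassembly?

We can start by converting half-times into apparent first-order rate constants. Dividing 0.693 by five minutes gives about 0.14 per minute, and dividing it by fifteen gives about 0.046 per minute.

Now, we measure net complex remaining, so could Vps33 be rebuilding complexes while Sec18 works at full speed? Vps33 can template SNARE assembly, so we should size that up. To hold us near half the starting complex against a rate constant of 0.14 per minute, free subunits would have to reassemble within roughly five to ten minutes. But we washed away the excess, so at the halfway point each released subunit is at only about 250 nM, and three must find the tethered fourth without a membrane to concentrate them. Assembly under such conditions is generally much slower than that. It is unlikely to explain the difference, and substantial rebuilding would show as a raised plateau in our time course.

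Could we instead be losing complex during handling? Cold EDTA stops Sec18 by removing magnesium, assembled SNARE bundles are very stable, and the controls lacking Sec18 reveal any background loss. That should contribute little.

So we report that Vps33 slows disassembly about threefold, from roughly 0.14 to 0.046 per minute, a reduction of about 67%. We should take the final values from fits to the full time courses and describe them as apparent rates at 2.5 µM Vps33, 20 µM Sec17 and 300 nM Sec18.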